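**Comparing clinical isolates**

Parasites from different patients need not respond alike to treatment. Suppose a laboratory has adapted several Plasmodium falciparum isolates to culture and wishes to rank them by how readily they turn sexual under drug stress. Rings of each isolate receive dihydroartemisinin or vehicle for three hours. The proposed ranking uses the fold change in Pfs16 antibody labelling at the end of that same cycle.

Rank the isolates by the gametocytes they actually form. Dihydroartemisinin can enlarge the Pfs16-positive fraction within the exposed cycle even when no extra gametocytes appear, so labelling could put an unresponsive isolate first.

After the day-0 pulse, suppress asexual growth with N-acetylglucosamine. For every arm, divide day-4 gametocytaemia, counting only clearly D-shaped or elongated cells, by day-1 parasitaemia, and multiply by 100. Evidence for the staining discrepancy is limited, so compare both readouts in each isolate. Regard any increase as unconfirmed unless cell shape or an independent reporter supports it.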